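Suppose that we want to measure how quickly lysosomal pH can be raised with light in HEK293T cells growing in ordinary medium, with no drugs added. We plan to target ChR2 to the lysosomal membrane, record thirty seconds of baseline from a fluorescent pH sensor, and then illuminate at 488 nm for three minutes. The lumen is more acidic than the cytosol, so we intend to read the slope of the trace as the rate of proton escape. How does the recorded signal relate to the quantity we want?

Begin with the proton balance. Let P be the rate of pumping into the lumen, L the rate of loss, and B the lumen's buffering capacity. In a simple description,

dpH/dt = (L − P)/B.

At rest, P equals L. If light changes them by ΔP and ΔL, then

dpH/dt = (ΔL − ΔP)/B.

The slope therefore reports a net flux. Reading it as escape through ChR2 assumes that opening the channel adds a leak and changes nothing else.

That prediction fails even in sign. In HEK293T cells with active V-ATPase, lysosomal ChR2 lowers pH within about one to three minutes of 488 nm light. The channel also depolarises the membrane, and this might increase P by more than L, although that account remains a hypothesis. Pretreating with 1 µM bafilomycin A1 removes the acidification, and pH climbs instead. That climb cannot simply be assigned to ChR2, because blocking the pump can itself leave L greater than P.

Since conductance does not give the direction, choose a tool known to raise pH in these cells. The chloride pump NpHR3.0 does so, by a route that is still unexplained.

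Next consider the signal. Fluorescence F depends on pH, on the amount of sensor, and on effects of the light such as bleaching. Dividing by the baseline F₀ removes the amount of sensor, and identically illuminated controls estimate the light's own effects. This gives the procedure.

1. Coexpress lysosomal pHluorin with mCherry-tagged lysosomal NpHR3.0, and prepare matching tag-only cells.
2. Record the thirty-second baseline at 488 nm.
3. Stimulate both groups identically at 594 nm for three minutes, continuing to image at 488 nm.
4. Subtract background and calculate D(t) = mean F/F₀ in NpHR3.0 cells − mean F/F₀ in tag-only cells.

Because pHluorin brightens with increasing pH, a positive, growing D confirms alkalinisation. Use NpHR3.0, and report the time course of D as the speed of the response in relative fluorescence units.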